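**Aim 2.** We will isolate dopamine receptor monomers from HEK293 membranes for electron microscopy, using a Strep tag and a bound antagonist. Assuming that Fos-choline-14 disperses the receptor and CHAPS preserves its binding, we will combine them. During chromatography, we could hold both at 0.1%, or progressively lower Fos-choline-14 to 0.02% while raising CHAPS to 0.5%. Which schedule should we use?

**Colleague's comment.** The second schedule assumes that the stronger agent's work is finished once extraction is over. That is unsafe when its replacement may be poor at keeping proteins separate. Mixtures rich in a mild agent can yield clusters, probably incompletely dissolved complexes of protein and lipid.

Melatonin receptor MT1 gives oligomers or aggregates when CHAPS exceeds Fos-choline-14 four- to fivefold, and your taper ends at twenty-fivefold. The evidence comes from that one receptor, so this is only a suspicion for yours. Still, you risk trading away monomers while your binding assay reports success.

I recommend the constant schedule. MT1 retains binding with just 0.1% CHAPS, well under its critical micelle concentration, while an equal or greater weight of Fos-choline-14 provides micelles. Start with 0.25% Fos-choline-14 and 0.1% CHAPS for extraction, followed by 0.1% of each. A small pilot should show whether binding coincides with monomer-sized particles on gel filtration and in negative stain. If it doesn't, vary only CHAPS, taking the lowest level that gives active monomers.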